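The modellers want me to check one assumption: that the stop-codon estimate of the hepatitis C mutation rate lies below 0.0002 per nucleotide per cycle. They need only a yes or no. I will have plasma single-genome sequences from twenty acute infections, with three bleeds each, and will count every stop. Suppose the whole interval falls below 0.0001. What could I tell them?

These genomes are kin, so some of my observations may be copies of one event. Stops can be inherited in this virus, probably because intact genomes supply the missing proteins, and serial bleeds could easily catch the same one twice. For a best estimate, I would set editing hotspots aside and count other matching stops once per host.

But which way could that move the answer? Merging repeats lowers the numerator and leaves the denominator alone, so both the estimate and its upper limit can only fall. Inherited stops could push a result falsely above the ceiling, but could never pull one below it.

On that outcome, the simple count is enough. I will tell them yes, and send the interval with a description of how I counted.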